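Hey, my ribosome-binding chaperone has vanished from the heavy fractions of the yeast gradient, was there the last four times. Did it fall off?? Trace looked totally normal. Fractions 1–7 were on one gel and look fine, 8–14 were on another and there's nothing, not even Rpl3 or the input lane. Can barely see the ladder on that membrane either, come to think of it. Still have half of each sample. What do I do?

There's no sign that it fell off. This looks like a failed transfer on the second gel. Losing the chaperone from ribosomes wouldn't remove Rpl3, the input or the ladder, and your normal trace says the ribosomes were there. You shouldn't need another gradient.

1. Stain the blank membrane with Ponceau before using any more sample. Heavy fractions should show lots of small ribosomal protein bands, although blocking can raise the background. If they're present after all, reprobe with fresh antibodies and substrate.

2. Coomassie-stain the gel if you still have it. Plenty of remaining protein points to poor contact, low current or PVDF that wasn't properly wetted. An empty gel suggests a reversed sandwich or excessive transfer, so look for ladder color on the filter papers. If the gel is still moist and visibly holds its ladder, try transferring it again before staining.

3. Rerun 8–14 using half of what's left, provided your usual signal allows it. Include the input and a positive fraction from 1–7 so you can compare the blots. If the samples are in SDS buffer, warm and mix them first to redissolve everything.

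4. Transfer with fresh buffer and the settings that worked before. Wet PVDF in methanol (nitrocellulose only needs buffer), put the membrane on the positive side of the gel, roll out bubbles and replace flattened sponges. Check that the current looks normal. If both gels shared a transfer last time, use the cassette and position that worked.

5. Check with Ponceau before blocking, then probe for the chaperone and Rpl3. If the transfer is still poor, test another apparatus with ordinary lysate before spending your last aliquots.

I'd expect the chaperone to reappear along with Rpl3. Release only becomes worth chasing if Rpl3 and the chaperone's input band come back while its heavy-fraction signal stays missing. In that case, look for extra chaperone at the top and check the salt in that batch of buffer.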